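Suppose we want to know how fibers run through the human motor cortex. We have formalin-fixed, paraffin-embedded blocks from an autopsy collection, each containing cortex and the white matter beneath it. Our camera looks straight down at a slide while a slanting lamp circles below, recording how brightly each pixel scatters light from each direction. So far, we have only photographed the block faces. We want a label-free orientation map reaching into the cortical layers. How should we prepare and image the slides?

Most of you would reach for xylene, because histology teaches us that wax is background. But this technique, computational scattered light imaging, depends on refractive index differences. A dewaxed, unstained section is almost transparent. Its white matter remains measurable, while gray matter orientations sink into noise. Staining brings back only some, whichever stain you choose. So scan while the section is still in paraffin, when it scatters strongly and yields orientations in both tissues.

First, cut at about 5 µm, float the sections onto glass, and dry them, staying below the wax's melting point as a precaution. Use no xylene, alcohols, stains or solvent-based mountants. Clean the bare glass, since dust and scratches produce artifacts.

Next, illuminate at about 45°. Set the exposure on the waxed section itself, because a setting meant for stained slides may saturate the camera. Hold it constant through a full rotation in 10–15° steps.

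Then divide each image by a blurred, normalized image of a diffuser taken at the same angle. For every pixel, plot intensity against lamp direction and find pairs of peaks roughly 180° apart. Peaks at φ₁ and φ₂ give an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°. Several pairs indicate crossings.

Finally, inspect the cortex before removing any wax. You want clear peak pairs and locally coherent directions that recur in the adjacent section. Beautiful white matter does not prove that you can measure cortex. Once satisfied, you may dewax, stain and rescan for anatomy, checking that white matter directions agree. Always compare specimens at the same preparation stage.

Paraffin probably raises the contrast around fibers, including unmyelinated ones, but that mechanism is unconfirmed. Evidence for the cortical benefit is limited and mostly qualitative, so try a dewaxed neighboring section yourselves. Remember, too, that oriented structures other than axons contribute to these maps.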